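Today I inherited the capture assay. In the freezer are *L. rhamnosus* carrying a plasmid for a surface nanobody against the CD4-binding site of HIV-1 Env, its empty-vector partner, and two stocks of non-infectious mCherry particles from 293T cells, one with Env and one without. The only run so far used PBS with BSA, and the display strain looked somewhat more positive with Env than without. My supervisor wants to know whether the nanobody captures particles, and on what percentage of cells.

My first instinct is to subtract the Env-deleted tube, but that assumes both stocks are equally sticky. Particles without Env still have 293T glycoproteins, which probably bind bacterial lectins, and they can be the stickier stock. BSA will not occupy a sugar-binding site. I could be subtracting real capture.

So the change that matters is adding methyl-α-D-mannopyranoside at 9.7 mg/mL, or 50 mM, to PBS with 2% BSA, controls included. I will equalize the stocks by p24, titrate the dose, and put each on both strains at 3 × 10⁷ cells per tube. After 4–5 hours at 4°C, I will wash, fix in 4% formaldehyde, and acquire.

I expect Env-deleted labeling to drop to roughly a fifth while capture barely moves. This has not been widely tested, so my first run needs a duplicate set without sugar.

I will hand over all four percentages, with display minus empty vector on Env-bearing particles as the answer. I also need a separate tag stain, since perhaps only a third of the cells display anything.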